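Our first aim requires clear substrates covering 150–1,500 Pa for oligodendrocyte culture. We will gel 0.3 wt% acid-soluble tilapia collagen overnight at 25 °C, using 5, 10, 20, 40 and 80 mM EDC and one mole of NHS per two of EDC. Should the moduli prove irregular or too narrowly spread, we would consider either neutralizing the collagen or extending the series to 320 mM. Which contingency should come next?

Review: Both contingencies carry forward the same fixed relationship between the two reagents. When every member of a series shares a setting, the series cannot expose that setting as the trouble, and effort goes into changing other things.

The shared setting here is NHS:EDC at 0.5, at which this collagen's stiffness loses its linear dependence on dose. Why it does so is unresolved. Extending the series would leave that irregularity in place, while neutralizing would promote fibrils and cost you transparency. You could exhaust both options and abandon a collagen capable of the entire range.

Change the ratio to 0.1, preferably in the primary plan, and keep the collagen unneutralized. Move the doses too: at this ratio, 10 mM EDC yields only a thin, unstable layer, so your lowest two points would be wasted. Use 22, 50 and 100 mM EDC with 2.2, 5 and 10 mM NHS at constant salt. Rheometry at 37 °C after 24 hours should show about 150, 780 and 1,500 Pa. Stop there, since doubling the top dose adds only about a tenth more stiffness.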